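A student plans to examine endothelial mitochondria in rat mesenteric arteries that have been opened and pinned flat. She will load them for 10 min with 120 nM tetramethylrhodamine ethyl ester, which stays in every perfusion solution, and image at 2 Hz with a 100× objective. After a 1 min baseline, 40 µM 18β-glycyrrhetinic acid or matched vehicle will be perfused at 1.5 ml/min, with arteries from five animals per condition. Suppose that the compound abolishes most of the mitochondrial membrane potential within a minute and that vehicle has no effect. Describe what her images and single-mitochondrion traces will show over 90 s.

I picture myself as a TMRE cation entering this opened artery. The endothelium is thin and directly exposed, so ten minutes gives me time to cross the plasma membrane and concentrate in the negative mitochondrial matrix. Because every solution contains dye, I have no reason to wash out during baseline or at the switch. When the mitochondrial potential collapses, I leave within seconds, cross the cytosol and escape into the flow.

Could I be leaving because the drug has depolarised the cell surface instead? That does affect my accumulation, and a 20 mV shift could roughly halve it at equilibrium. However, it would dim mitochondria and cytosol together, usually more slowly, while preserving their contrast. Losing 100 mV across the inner membrane cuts my concentration ratio roughly fortyfold. Since that sort of collapse is given here, a surface effect would only modify the size of the fall.

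I also wonder whether, at 120 nM, I am crowded enough to self-quench, so that release would brighten the image. Some quenching is possible, and it could briefly raise whole-cell fluorescence or delay the fall. But the 100× objective resolves individual mitochondria, and they lose far more dye than unquenching can compensate for once most of their potential has gone.

So I expect bright rods and networks against dim cytosol, with steady baseline traces. Once the drug clears the tubing and reaches the cells, those structures will fade into a weak, diffuse haze, possibly with a brief cytosolic brightening. Single-mitochondrion traces will fall steeply over tens of seconds, slightly out of step, and settle near the surrounding cytosolic level by about 60 to 90 s of exposure. If her 90 s includes the baseline minute, she will capture only the early fall. Vehicle-treated mitochondria will stay sharp and bright, with nearly flat traces apart from slight bleaching or occasional flickers.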